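Plant biologists use fluorescent reporters to map where a gene is active. But some mCherry intended for a compartment within the cell can remain loose and drift next door, so the map grows too wide. Notice the general difficulty: finding a durable signal somewhere doesn't tell you that it originated there. Now take that thought outdoors.

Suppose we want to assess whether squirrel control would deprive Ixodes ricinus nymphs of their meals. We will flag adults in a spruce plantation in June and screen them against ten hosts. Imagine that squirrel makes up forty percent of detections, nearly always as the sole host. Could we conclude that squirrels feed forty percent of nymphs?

We couldn't. The reporter crosses from cell to cell, and host DNA can cross from stage to stage. If squirrels chiefly feed larvae, we would be overselling the effect on feeding nymphs.

Larval host DNA can remain after two molts, and because assays often miss meals, a sole host may be the older one. No microscope will sort that out for us. So write "forty percent of detected meals, larval or nymphal". Not every laboratory finds the same carryover, so check the interpretation locally. Test questing nymphs to see how much squirrels feed larvae, and examine squirrels and other hosts for attached nymphs before promising anything.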